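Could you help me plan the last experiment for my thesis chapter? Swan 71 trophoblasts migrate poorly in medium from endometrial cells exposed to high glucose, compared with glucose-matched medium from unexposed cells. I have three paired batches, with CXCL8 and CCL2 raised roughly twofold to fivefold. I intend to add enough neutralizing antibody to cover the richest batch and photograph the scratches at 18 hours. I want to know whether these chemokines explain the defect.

A quick run at that dose could wrongly clear both chemokines. Trophoblasts seem to need baseline amounts, so you could swap excess for deficiency and see no improvement. Aim to restore control levels.

1. Rank the batches by 1 − control/treated. Yours suggest blocking one half to four fifths, although this untested guide gives no antibody dose.
2. Most importantly, run scratches in both media with each antibody and the pair at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusted for potency. Add IgG-matched isotypes in both media and a serum control.
3. Divide the closure gained over treated isotype wells by the gap between control and treated isotype wells.
4. Keep the lowest dose scoring near 1 that leaves controls at full speed. Confirm it and adjacent doses on independent batches, retitrating when chemokine levels differ.

If rescue fades at higher doses while controls slow and isotype does nothing, suspect over-neutralization. That explanation rests on limited evidence, so test it with graded recombinant chemokines in control medium.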